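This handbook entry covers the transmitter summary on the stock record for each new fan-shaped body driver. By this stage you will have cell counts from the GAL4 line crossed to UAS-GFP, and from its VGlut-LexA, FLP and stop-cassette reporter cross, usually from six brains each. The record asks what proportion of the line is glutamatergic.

These counts arise from different reporters in different genotypes, so the intersection may label many cells outside the counted parent pattern.

1. Count all three major transmitter intersections alongside the parent, because one smaller count cannot establish nesting.
2. Sum the intersections. Exceeding the parent beyond counting error signals overlap or outside cells, while a match remains inconclusive.
3. Perform VGlut in situ hybridisation in parent brains and divide double-positive cells by all GFP cells, because this guarantees membership.
4. Until then, record separate counts, since outside cells would distort any percentage or remainder.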